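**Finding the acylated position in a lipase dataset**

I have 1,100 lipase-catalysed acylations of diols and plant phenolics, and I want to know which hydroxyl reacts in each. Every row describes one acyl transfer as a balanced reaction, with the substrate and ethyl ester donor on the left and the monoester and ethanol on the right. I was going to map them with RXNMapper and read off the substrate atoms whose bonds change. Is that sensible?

**Best answer**

Yes, that is a sensible way to do it.

The case to worry about is a metabolism table that lists a substrate and product while omitting whatever supplied the new atoms. There, RXNMapper can press an existing substrate atom into service as part of the added group, which probably accounts for its extra false sites. For those tables, you would start from maximum common substructure alignment.

Your rows include the ester donor and the released ethanol, and they balance. Each atom of the incoming acyl group is available on the left, so the mapper has no missing source to make up for. Its weakness on incomplete records says nothing about how it ranks on yours.

Proceed as you intended:

1. Standardise charges and tautomers consistently on both sides, so that drawing differences do not appear as chemistry.
2. Pass the whole reaction to RXNMapper, including the donor and ethanol.
3. Use the map numbers to list the bonds formed and broken.
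4. Keep the changes involving the substrate. You should find one hydroxyl oxygen that has gained a bond to the donor's carbonyl carbon, and that oxygen is your site.
5. Add equivalent hydroxyls in symmetric substrates, since the choice between them is arbitrary.
6. Save the mapping with the label, and examine rows that give no site or several unrelated sites.

For routine quality control, check a random sample by hand. Its size is n = 1.96²p(1−p)/e², where p is the accuracy you expect and e is the margin you can accept. With p = 0.9 and e = 0.05, that comes to roughly 140 rows. Count a row as correct only if its label matches yours exactly. If the accuracy meets your needs, go on to tabulate regioselectivity from the mapped reactions.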